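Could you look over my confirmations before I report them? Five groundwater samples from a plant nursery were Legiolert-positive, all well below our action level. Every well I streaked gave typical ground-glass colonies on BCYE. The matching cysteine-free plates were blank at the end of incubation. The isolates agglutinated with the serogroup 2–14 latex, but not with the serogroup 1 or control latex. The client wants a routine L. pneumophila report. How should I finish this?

The usual approach is to confirm by cysteine dependence and latex, and its flaw is that both tests can reject the same true L. pneumophila. That happens with environmental isolates that look typical, grow thinly and slowly without cysteine, and react with neither latex reagent. Those must be held as presumptive until mip qPCR or MALDI-MS settles them.

Your cysteine-free plates stayed blank, however, and the latex agrees with them. You are rejecting nothing, so that problem does not arise and you can finish as usual.

1. Check that the media and reagent controls passed.
2. Read each MPN from the table using the numbers of positive large and small wells, and correct for the volume tested.
3. Report all five samples as L. pneumophila, serogroup 2–14 by latex, and state that the isolates required cysteine.
4. Give the counts beside the action level and continue scheduled monitoring.

Latex can occasionally give a wrong positive, so include latex-positive isolates in your species-level quality checks. Here morphology, cysteine dependence and latex all agree at low counts, and the report can go out.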